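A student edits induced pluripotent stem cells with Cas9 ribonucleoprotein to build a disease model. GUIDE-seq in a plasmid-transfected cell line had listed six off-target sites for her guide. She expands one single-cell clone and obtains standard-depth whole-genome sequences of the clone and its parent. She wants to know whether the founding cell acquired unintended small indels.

**What would most people try first?** They would call indels genome-wide, subtract parental variants and inspect the remainder, including the six sites.

**When does a cell-line list mislead?** It misleads when it alone determines what gets sequenced in edited primary cells. Unlisted sites may be edited, so computationally predicted sites also need deep sequencing there.

**Does she need that expanded panel?** No. The list did not restrict her sequencing, and a heterozygous founder indel should appear in about half the reads. She can proceed with the usual comparison, noting poorly covered regions.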